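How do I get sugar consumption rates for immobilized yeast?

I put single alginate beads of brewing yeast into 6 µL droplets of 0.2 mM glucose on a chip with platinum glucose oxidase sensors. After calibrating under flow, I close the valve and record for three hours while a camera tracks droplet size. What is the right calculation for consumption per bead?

Best answer: First find out whether your current still represents glucose after the valve closes. Platinum detects the enzyme's hydrogen peroxide, and with nothing flushing it out, a few micromolar can rival your glucose signal. Your calibration would then make the yeast look sluggish.

Not every chip has this trouble. Add a hydrogel-coated electrode lacking enzyme, and run yeast-free beads for the full three hours. Keep the simple conversion if the added electrode's signal is minor and the blanks read true once shrinkage is accounted for.

If the signal is sizable, treat glucose, g, and peroxide, p, as separate amounts: dg/dt = −kg and dp/dt = kE·g − kP·p. Measure kP from the decay of a stationary peroxide-only droplet. Subtract background, scale the current by present volume over starting volume, and fit a·exp(−kP·t) + c·exp(−kt).

For a thin coating, kE is roughly the calibration slope divided by both Faraday's constant and starting volume. Initial consumption equals (k − kE) times the glucose amount loaded.

Yeast catalase destroys peroxide, which this lightly tested model ignores, so verify the answer with a glucose assay on recovered droplets.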